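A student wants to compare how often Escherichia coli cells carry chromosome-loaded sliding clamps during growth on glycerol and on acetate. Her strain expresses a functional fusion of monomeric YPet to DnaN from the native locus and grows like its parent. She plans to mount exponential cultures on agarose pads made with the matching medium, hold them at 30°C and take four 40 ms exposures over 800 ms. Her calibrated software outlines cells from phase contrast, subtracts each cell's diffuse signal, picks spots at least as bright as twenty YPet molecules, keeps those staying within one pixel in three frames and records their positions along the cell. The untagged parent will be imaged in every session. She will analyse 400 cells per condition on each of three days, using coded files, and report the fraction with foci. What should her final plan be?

A bright, stationary DnaN spot is a good indicator of loaded clamps, provided little else in the cell looks like one. Free clamps diffuse too quickly to stay within a pixel across three frames, and chance fluctuations are unlikely to recur at the same position. Autofluorescent bodies could persist, and might differ between carbon sources, but the untagged parent would reveal them in each session.

Aggregated fusion protein would also sit still and would be absent from the parent. However, the fluorophore is monomeric, expression is native, and the strain grows normally with this essential protein tagged. Aggregates also tend to collect at the poles, whereas replication foci should lie near midcell or the quarter positions, so the recorded positions should expose a substantial problem. Clamps lingering on DNA behind a fork are still loaded and properly belong in the count.

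A lower fraction on acetate could conceivably reflect poorer detection. Subtracting each cell's diffuse signal and using a calibrated threshold largely removes that concern, and clamps normally accumulate near forks in dozens, each carrying two fluorophores. Some faint assemblies at the beginning or end of replication will probably be missed, which limits the measurement to detectable foci without undermining the comparison. Four short exposures should cause only modest bleaching, while matching pads at a controlled temperature give little reason for replication to change during imaging. Coded files guard against biased scoring, and three days allow a medium effect to be judged against ordinary culture variation.

She should proceed as planned, analysing 400 cells per condition on each of the three days with the parent alongside. The result should be reported as the fraction of cells with detectable DnaN foci on each carbon source, with days serving as the replicates.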